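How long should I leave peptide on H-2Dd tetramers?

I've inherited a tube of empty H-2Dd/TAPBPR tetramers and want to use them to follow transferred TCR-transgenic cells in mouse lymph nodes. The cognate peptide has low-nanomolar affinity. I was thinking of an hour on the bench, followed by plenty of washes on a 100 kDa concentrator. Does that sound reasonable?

Best answer: Give it overnight at 4 °C, with ten moles of peptide per mole of MHC monomer. Even excellent binders displace TAPBPR slowly from H-2Dd, and your concentrator cannot remove chaperone that is still bound. Stopping at an hour means roughly 2.5 times more tetramer for half-maximal staining, though that estimate rests on one peptide. After washing, run SDS-PAGE next to a sample given no peptide. The TAPBPR band near 45–50 kDa should have vanished. If it hasn't, incubate longer, verify binding and wash again.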